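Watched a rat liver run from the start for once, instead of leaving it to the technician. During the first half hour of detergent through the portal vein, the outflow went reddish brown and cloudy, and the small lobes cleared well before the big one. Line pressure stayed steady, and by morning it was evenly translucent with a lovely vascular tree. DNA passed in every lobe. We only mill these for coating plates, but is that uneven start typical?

Yes, that's typical. The cloudy, reddish brown outflow is residual blood and lysed cell contents washing out, and it is heaviest early on. The small lobes usually clear first because they have less tissue to clear and portal flow isn't shared perfectly evenly.

With steady pressure, even translucency by morning and DNA passing in every lobe, there's nothing to change. Carry on with your usual detergent washout and mill the lobes together.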